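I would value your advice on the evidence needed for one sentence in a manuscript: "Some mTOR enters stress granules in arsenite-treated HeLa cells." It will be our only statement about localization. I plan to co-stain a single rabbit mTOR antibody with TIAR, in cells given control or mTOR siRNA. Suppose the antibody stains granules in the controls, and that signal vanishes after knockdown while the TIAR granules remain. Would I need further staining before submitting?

That outcome would support your sentence. Relying on one antibody causes trouble when you infer absence or claim a complete map. In your very system, Cell Signaling 7C10 detects late endosomes and lysosomes whereas another mTOR antibody detects granules, and a knockdown cannot uncover a pool that an antibody overlooks.

You, however, are making a positive claim about a signal you can see, which is just what a knockdown tests. Losing the staining ties it to mTOR, and the surviving TIAR granules show that it did not vanish merely because the granules did. Any mTOR your antibody missed elsewhere would leave "some mTOR enters stress granules" intact.

Carry on with your design. Stress, fix and stain the control and knockdown cells side by side, verify the depletion, and image both at the same settings. Define the granules by TIAR and measure the mTOR channel inside them. Show both conditions in the figure and identify the antibody in the legend. If the images turn out as you describe, submit the sentence as written.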